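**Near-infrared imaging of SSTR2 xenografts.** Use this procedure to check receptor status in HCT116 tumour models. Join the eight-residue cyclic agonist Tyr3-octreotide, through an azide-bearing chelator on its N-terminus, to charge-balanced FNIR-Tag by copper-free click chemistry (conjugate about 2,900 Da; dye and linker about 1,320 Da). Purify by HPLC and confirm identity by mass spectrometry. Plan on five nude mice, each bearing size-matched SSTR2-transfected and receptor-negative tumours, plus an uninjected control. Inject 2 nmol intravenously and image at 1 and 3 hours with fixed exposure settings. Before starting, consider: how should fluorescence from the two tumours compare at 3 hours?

Tyr3-octreotide binds SSTR2 through the Tyr-D-Trp-Lys-Thr turn held within its disulfide ring. Binding triggers internalisation, which retains the label in receptor-positive cells while free conjugate clears, mainly through the kidneys. The charge-balanced dye limits nonspecific sticking.

The dye and linker outweigh the peptide or come close to it, which raises the question of whether they obstruct binding or uptake. For that to erase the contrast, they would need to interfere substantially with the binding turn. Here they sit on the N-terminus, which points out of the receptor pocket and tolerates bulky groups, including the chelator in DOTATOC. Some affinity may be lost, but 2 nmol in a mouse gives initial extracellular concentrations of very roughly a few hundred nanomolar, ample for a ligand that binds in the low nanomolar range.

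At 3 hours, expect the SSTR2-transfected tumour to be clearly brighter, roughly severalfold after subtracting autofluorescence measured in the uninjected mouse. The receptor-negative tumour should be close to surrounding tissue, and the kidneys will be bright. Report the positive-to-negative tumour ratio for each animal.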